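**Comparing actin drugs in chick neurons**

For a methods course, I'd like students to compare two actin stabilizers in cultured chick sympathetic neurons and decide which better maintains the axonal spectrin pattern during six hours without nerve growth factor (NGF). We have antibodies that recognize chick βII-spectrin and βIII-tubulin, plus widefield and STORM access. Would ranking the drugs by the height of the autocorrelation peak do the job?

**Best answer:** That ranking could favor a drug that leaves parts of the axon without detectable spectrin. The known case is embryonic mouse dorsal root ganglion cultures, where 10 µM jasplakinolide maintains periodicity through 12 hours of NGF withdrawal yet produces occasional stretches with tubulin but no spectrin staining. Withdrawal by itself reduces only the periodicity over that time. This may or may not carry over to chick neurons or other stabilizers, so check your own combination.

Before the course, expose healthy sister cultures to each drug or its vehicle for the intended duration, and stain both proteins. Pick distal axons with the spectrin channel hidden. Threshold both widefield images, reduce tubulin to centerlines, align these with spectrin and calculate the spectrin-positive fraction of their length. Accept a gap only where tubulin runs through it in focus. If a drug lowers that fraction, peak height will tell only part of its story.

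Have students select axons the same way for STORM and declare what they do with empty segments, which would masquerade as disorder if averaged in. Then have them judge each drug on coverage and periodicity side by side, against vehicle with and without NGF.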